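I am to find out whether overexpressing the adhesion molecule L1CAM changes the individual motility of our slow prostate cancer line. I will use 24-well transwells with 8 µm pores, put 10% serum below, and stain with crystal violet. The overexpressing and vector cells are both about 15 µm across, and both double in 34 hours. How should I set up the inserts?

The standard objection is that one line might outgrow the other, but equal doubling times dispose of that. What bothers me more is that my groups may differ in a second property that affects the count. Whenever that happens, the second property's contribution gets credited to the first. In memory tests where children recall answers to sums, answers to short sums are easier to remember, and if those also face the longest delays, waiting can appear to improve memory.

My second property is stickiness. With a slow line I would be tempted to load plenty of cells and wait, but crowded cells can reaggregate, and the stickier ones probably hold each other on top. I could report that L1CAM slows cells when it speeds them up. Such a reversal is known from only one line, so I need to test for it in mine.

I will seed 2 × 10⁴ cells per insert, covering about a tenth of the membrane, with 2 × 10⁵ alongside. I will pilot both lines at 4, 8 and 16 hours, inspect the tops before swabbing, and fix at the earliest countable time at which the sparse cells are still mostly single. Low counts will mean counting whole membranes and adding inserts. If the L1CAM-to-vector ratio shifts with density at matched times, I will report both and take the sparse ratio as my estimate of individual motility.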